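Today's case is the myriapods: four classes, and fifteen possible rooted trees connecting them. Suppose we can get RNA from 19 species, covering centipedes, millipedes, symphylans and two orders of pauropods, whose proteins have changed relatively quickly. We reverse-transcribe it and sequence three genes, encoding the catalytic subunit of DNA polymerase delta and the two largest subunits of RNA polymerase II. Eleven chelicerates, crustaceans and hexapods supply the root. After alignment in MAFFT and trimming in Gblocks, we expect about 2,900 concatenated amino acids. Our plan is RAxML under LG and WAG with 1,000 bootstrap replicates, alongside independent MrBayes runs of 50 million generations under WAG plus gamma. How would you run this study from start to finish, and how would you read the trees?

The fifteen possibilities amount to three unrooted trees with five root positions each, so grouping the classes and rooting them are separate problems. Work should start with vouchered specimens, promptly preserved RNA, and overlapping RT-PCR fragments. Single-gene trees should screen for contaminants and paralogous polymerase subunits before trimming and concatenation.

The main risk is that fast pauropod lineages attract the distant outgroups. Roughly, an internal branch of 0.01 to 0.03 substitutions per site supplies 30 to 90 changes across 2,900 positions, some later overwritten. Two long branches, each changing a fifth of their sites and matching by chance a tenth of the time, share about a dozen convergences, perhaps several dozen when changes concentrate at fast sites. That could overturn a very short branch, but hardly the longer stems defining the classes. Conserved proteins, gamma rates and two pauropod orders all reduce the danger. Any attraction would chiefly misplace the pauropods, and is less likely to rearrange the other three classes.

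Saturation is the related limit. Over roughly 500 million years, synonymous sites will be largely scrambled and the fastest amino acid positions repeatedly replaced, while slower positions retain signal. Using proteins is therefore appropriate, although longer chains cannot add information.

The study can proceed as planned, with gamma rates in RAxML too. MrBayes runs should reach split-frequency deviations below 0.01 and effective sample sizes above 200 after burn-in. Repeat the analysis without pauropods, with different outgroup subsets and with a site-heterogeneous model, then compare all fifteen trees by an approximately unbiased test. Expect well-supported classes, weaker support between them, and probably the same arrangement of the other three when pauropods are removed. Accept stable nodes with bootstraps above roughly 80% and posteriors above 0.95 as this dataset's hypothesis, and report shifting nodes, or those with only high posteriors, as unresolved.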